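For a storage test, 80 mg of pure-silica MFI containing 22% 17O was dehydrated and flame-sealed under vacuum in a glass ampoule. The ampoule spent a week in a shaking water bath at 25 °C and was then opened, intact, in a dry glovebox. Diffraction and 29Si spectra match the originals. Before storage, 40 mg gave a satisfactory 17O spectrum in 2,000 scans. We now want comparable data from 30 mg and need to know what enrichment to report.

Report the original 22% and adjust the scan count only for the smaller mass, which calls for about 3,600 scans.

The enrichment follows from an oxygen balance. When a pure-silica zeolite touches liquid water, some of its framework oxygen can be replaced, despite its hydrophobicity and with little change in diffraction or 29Si spectra. The final isotope fraction is then x = x0 + f(xw − x0), where x0 is the starting fraction, xw is that of the water and f is the fraction exchanged. Here the powder was dehydrated and sealed in glass that stayed intact. The bath only controlled its temperature, so f is zero and x = x0.

The scan count follows from how the spectrum accumulates. Each scan adds a signal proportional to the number of 17O nuclei, and hence to the mass m multiplied by x. After N scans, the signal has grown in proportion to N and the random noise in proportion to √N. Signal-to-noise is therefore proportional to m·x·√N. Setting it equal for the two runs gives

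N2 = N1 × (m1·x0/(m2·x))².

The enrichments cancel, leaving 2,000 × (40/30)², or about 3,600.

To carry this out, first weigh the powder and pack it in the glovebox, centring it in the same type of rotor. Next, tune the probe and use the original short flip angle, recycle delay and spinning rate. Collect the scans and process them with the same line broadening and integration limits. Finally, divide each integral by its sample mass and scan count before comparing the spectra.

The normalised intensities should agree within ordinary measurement uncertainty. The unchanged diffraction and 29Si data answer the separate question of whether storage damaged the structure. No trial soak or isotope correction is needed, and the remaining powder can go back into dry storage with its existing enrichment on the vial.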